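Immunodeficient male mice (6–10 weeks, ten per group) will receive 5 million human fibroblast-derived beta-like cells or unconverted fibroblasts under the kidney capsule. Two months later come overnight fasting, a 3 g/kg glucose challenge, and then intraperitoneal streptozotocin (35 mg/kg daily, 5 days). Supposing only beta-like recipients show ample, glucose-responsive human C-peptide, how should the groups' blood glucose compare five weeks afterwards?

I'll follow the streptozotocin first. It passes from the peritoneum into the blood, breaks down or clears quickly, and enters cells mainly through GLUT2. Mouse beta cells have plenty of that transporter, whereas human beta cells rely more on GLUT1 and are much more resistant. The drug will reach the graft, and kidney tubules will take some up, but at this dose I expect the human cells to survive.

Will enough mouse beta cells die? Repeated low doses work partly through immune attack, which these mice largely lack, and 35 mg/kg is modest. However, direct DNA damage accumulates over five doses, and males of the usual NOD-scid-derived strains do become diabetic on such regimens. A resistant strain could narrow the gap, but five weeks should ordinarily be enough for hyperglycemia to emerge.

Some mouse beta cells will remain, so could they explain apparent protection? Both groups receive the same drug, so remnants sufficient to control glucose should also protect the fibroblast recipients. To create a false difference, they would have to survive much better in the beta-like group. Lower glucose might spare them somewhat, but that would itself follow from a working graft.

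Now I'll follow the insulin. Human C-peptide is released one for one with insulin, so ample, responsive levels indicate a vascularized graft that processes and secretes the hormone. It drains into the systemic circulation instead of the portal vein, but still reaches liver, muscle and fat and activates mouse receptors. The earlier fast and glucose load should leave no lasting effect.

At five weeks, I expect clearly lower glucose in the beta-like recipients, normal or mildly raised at roughly 100–200 mg/dL, while fibroblast recipients become diabetic at roughly 300 mg/dL or more. Removing the grafted kidney should then raise glucose, confirming that control depends on the graft.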